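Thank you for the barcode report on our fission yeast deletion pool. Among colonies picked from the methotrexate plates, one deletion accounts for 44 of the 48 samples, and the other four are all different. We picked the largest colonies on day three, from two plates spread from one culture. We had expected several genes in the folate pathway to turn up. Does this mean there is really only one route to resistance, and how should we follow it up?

No. Picking the largest colonies on day three favours the fastest grower, and two plates from one culture are a single biological replicate. Your main hit may well be real, with weaker ones left behind. It could also have been overabundant in the input, or carry an unrelated resistance mutation. Some expected folate genes will be missing anyway, because essential genes are absent from haploid pools and losing a folate enzyme often causes sensitivity.

I would follow up in this order:

- Reincubate the plates at 30 °C until day six or seven, if you still have them, and pick small and late colonies.
- Check the input barcode counts for your main hit and expected genes.
- Spot tenfold dilutions of all five hits beside the parent on a twofold methotrexate series. Include the original library stocks, since resistance found only in the picked isolate suggests a second mutation.
- Remake promising deletions, or backcross and check that resistance segregates with the deletion marker.
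- Repeat with three independent cultures at your current dose, half and a quarter. Wash off all the colonies and compare their barcodes with drug-free controls.

If one strain still swamps the plates, grow the pool for five to ten generations at a partly inhibitory dose in liquid and measure barcode changes, which picks up modest advantages better.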